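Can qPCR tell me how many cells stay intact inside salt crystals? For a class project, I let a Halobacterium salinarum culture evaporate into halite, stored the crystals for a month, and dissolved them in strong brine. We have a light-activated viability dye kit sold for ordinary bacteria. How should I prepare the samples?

Make spheroplasts, because salt and apparently the S-layer hamper propidium monoazide (PMA), making dead cells look alive. Resuspend in 2 M NaCl, 25 mM KCl and 15% sucrose, then add 5 mM EDTA for 10 minutes. Supported by sucrose, live cells keep their signal. Apply 50 µM PMA, incubate in darkness, photoactivate and amplify about 580 bp alongside an undyed portion. Killed controls should shift over ten cycles, versus roughly six without EDTA or three with short targets. Check microscopically that cells recovered from crystals withstand the treatment.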